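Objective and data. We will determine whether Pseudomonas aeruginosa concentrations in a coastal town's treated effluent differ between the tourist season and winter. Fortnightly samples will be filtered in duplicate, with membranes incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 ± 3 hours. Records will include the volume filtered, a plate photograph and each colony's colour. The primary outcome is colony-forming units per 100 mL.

Outcome definition. Blue, green, brown and mixed colonies will all be candidates, since brown tinges characterise most effluent P. aeruginosa and solely blue or green colonies are predominantly other species. Because membrane growth alone admits false positives, candidates will count only after regrowing with a target colour when restreaked directly on the same agar and incubated identically. We anticipate that this low-cost step will exclude about a quarter while preserving nearly all true colonies. As supporting evidence is sparse, initial picks, including failures recovered from parallel non-selective plates, will undergo MALDI-TOF identification.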